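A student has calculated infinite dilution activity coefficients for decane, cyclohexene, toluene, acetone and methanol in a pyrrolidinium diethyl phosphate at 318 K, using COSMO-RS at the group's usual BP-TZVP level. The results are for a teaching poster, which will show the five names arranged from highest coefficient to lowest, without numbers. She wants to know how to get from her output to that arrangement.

Write each prediction as ln γ∞(calculated) = ln γ∞(true) + b, where the error b depends on the level and largely on the solute family.

An absolute value carries the whole factor exp(b). That is why design work in diethyl phosphates needs a level chosen by family, starting with BP-SVP-AM1 for hydrocarbons and BP-TZVPD-FINE for alcohols, ketones and ethers.

Now subtract the equations for two solutes:

Δln γ∞(calculated) = Δln γ∞(true) + Δb.

Their order reverses only if Δb opposes the true gap and exceeds it. From an alkane to an alcohol, γ∞ in such a liquid spans orders of magnitude, so the order generally survives at any of these levels.

The poster needs only an ordering of diverse solutes at one temperature. The student should therefore keep BP-TZVP, sort her five values in descending order and print the names. Halving to the ion-pair basis would shift every logarithm equally and leave the order intact.

Published performance is mixed, so a quick look at any measured ordering for this anion is a sensible check, especially for close neighbors.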